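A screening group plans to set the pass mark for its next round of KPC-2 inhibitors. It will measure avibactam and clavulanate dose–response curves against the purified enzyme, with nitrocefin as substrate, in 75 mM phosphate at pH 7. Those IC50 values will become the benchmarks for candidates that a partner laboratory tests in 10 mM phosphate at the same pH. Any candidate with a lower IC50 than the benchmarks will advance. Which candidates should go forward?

**1. Will the pass mark select the right compounds?**

It will be too lenient. Phosphate is itself a competitive inhibitor of KPC-2, with an apparent Ki of about 7 mM. Both benchmark IC50 values run about five to seven times higher at 75 mM than at 10 mM, so a candidate could pass while being weaker than either drug.

**2. Can arithmetic or a different buffer repair it?**

The Ki is too rough to convert the values, and a general salt or buffer effect may contribute. For substrate kinetics, the choice is 10 mM HEPES with 150 mM NaCl, kept dilute because HEPES also raises Km. For IC50, the benefit of that switch is unproven, whereas diluting phosphate does help.

**3. What should the group do?**

It should measure replicated IC50 values for benchmarks and candidates across 10 to 100 mM phosphate, at constant pH and with NaCl equalizing ionic strength, to see how much each depends on buffer. It should then advance only compounds that beat the benchmarks side by side in 10 mM phosphate with identical salt.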